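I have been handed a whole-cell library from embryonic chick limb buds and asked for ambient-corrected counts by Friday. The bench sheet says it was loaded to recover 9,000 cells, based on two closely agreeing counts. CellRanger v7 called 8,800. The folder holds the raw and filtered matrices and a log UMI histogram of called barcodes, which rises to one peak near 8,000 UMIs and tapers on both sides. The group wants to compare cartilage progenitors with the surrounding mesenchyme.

SoupX will treat every barcode in the filtered matrix as a cell, so I should first decide whether I trust that list. It estimates contamination roughly as the marker counts in a cluster that should not express them, divided by the product of that cluster's total UMIs and the markers' share of ambient RNA. Empty droplets score near one, which is probably why calling thousands of them can inflate the estimate and cost good cells their real expression.

That would show up as calls well above the loading target, together with a separate low-UMI peak. I would then use `--force-cells` about 20% above the target, make sure part of the low peak survived, and cut at the trough.

Here I have 8,800 calls for an expected 9,000, and only one peak. There is no surplus and no trough. Forcing 10,800 would just pull in 2,000 barcodes that CellRanger had rejected. I will keep the automatic calls and follow the ordinary workflow.

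1. I will load the filtered matrix and the complete raw matrix, since SoupX learns the ambient profile from the empty droplets in the latter.
2. I will normalize and cluster a copy of the filtered counts, and check that the clusters have recognizable markers.
3. I will build a `SoupChannel` from the two original count matrices and attach the labels with `setClusters`.
4. I will run `autoEstCont` and inspect its estimate and plot. Whole cells commonly fall within 0–10%, and I would investigate anything far higher before using it.
5. If the estimate is sensible, I will run `adjustCounts` and check that stray hemoglobin counts fall in the mesenchyme while the cartilage progenitors keep their own markers.

Then I can hand over the corrected matrix, with the estimate and a note that the default cell calls were used.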